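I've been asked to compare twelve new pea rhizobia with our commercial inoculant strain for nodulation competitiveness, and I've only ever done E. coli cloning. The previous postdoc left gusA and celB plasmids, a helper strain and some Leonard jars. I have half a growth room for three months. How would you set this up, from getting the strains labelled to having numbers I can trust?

I'd label only the commercial strain with gusA and compete it against each unmarked isolate, which saves twelve constructions. Add celB only if you need to score mixed nodules, which otherwise count as blue.

Spend three weeks on tagging. Check the plasmid map, since you want a transposon insertion or, failing that, a par-stabilised vector. Mix donor, helper and recipient on TY overnight at 28°C, then select with the marker antibiotic on minimal medium, or with a second antibiotic that only your rhizobium resists. Colonies take three to five days. Purify twice and confirm staining. Some rhizobia lose even par-stabilised plasmids, which here would flatter every isolate. Grow yours for about 20 generations without antibiotic, plate nonselectively and patch 100 colonies onto antibiotic. Unless nearly all grow, tag the chromosome instead.

Sow surface-sterilised, pregerminated peas in sterile Leonard jars with nitrogen-free solution, at about 20°C with 16-hour days. Give each about 10^5 cells of a 1:1 mix, and plate the mixes to measure the true ratio. Use six randomised jars per pairing, plus uninoculated jars, each strain alone, and tagged versus untagged commercial strain. The tagged strain alone should give all solidly blue nodules, and against its parent about half. If it doesn't stain solidly alone, suspect loss on the plant and identify white nodules in the mixes by ERIC-PCR, so freeze some unstained. That's roughly 120 jars, so substitute autoclavable pots if you're short.

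Harvest at three to four weeks, stain whole roots overnight in X-Gluc at 37°C and score every nodule blind. Analyse occupancy with a quasibinomial model, treating jars as replicates and adjusting for input ratio. Use the final month to repeat the best isolates at 1:9, 1:1 and 9:1.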